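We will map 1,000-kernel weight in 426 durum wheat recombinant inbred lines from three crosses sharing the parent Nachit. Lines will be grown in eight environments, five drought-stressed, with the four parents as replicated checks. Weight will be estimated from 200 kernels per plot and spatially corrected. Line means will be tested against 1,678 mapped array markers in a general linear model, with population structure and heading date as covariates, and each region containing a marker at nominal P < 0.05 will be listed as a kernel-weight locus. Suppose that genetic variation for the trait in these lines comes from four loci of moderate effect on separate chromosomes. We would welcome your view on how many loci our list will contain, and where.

With 426 lines measured in eight environments, line means for a highly heritable trait such as kernel weight should be precise. Four loci of moderate effect will probably all be detected, provided that informative markers lie nearby.

The difficulty is the threshold. At nominal P < 0.05, about one in twenty markers unlinked to any causal locus will pass, which would be about 84 of 1,678 if none were linked. Even after setting aside markers near the true loci, roughly 60 to 75 chance hits are expected. Linkage groups these into fewer regions, but across 14 chromosomes that still leaves many separate peaks, and your rule needs only one marker to declare a locus. Covariates for structure and heading date reduce confounding without correcting for multiple testing. Additional environments improve power but leave this false-positive rate unchanged.

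Set a genome-wide threshold by permuting line means within families, or use the conservative Bonferroni cutoff of about 0.00003. Then fit the strongest peaks jointly so that their linked shoulders are not counted as further loci. That should bring the list close to four.

As written, your list will contain roughly 15 to 40 loci, depending on how neighbouring markers are merged. The four real ones will probably be the strongest, broadest peaks, and the rest will be spurious, scattered over most chromosomes, including those with no kernel-weight locus at all.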